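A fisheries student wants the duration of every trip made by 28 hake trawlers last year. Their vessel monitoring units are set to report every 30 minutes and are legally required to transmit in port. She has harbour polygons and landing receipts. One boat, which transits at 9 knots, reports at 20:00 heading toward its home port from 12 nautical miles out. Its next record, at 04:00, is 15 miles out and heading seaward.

**1. What would splitting at the polygons do to this track?**

It would merge two trips if the boat docked, because neither record lies in port. Even with mandatory transmission, something like one trip in eight can lack an in-port record at one end. Merely flagging the gap supplies no duration.

**2. How can she decide whether the boat docked?**

She calculates spare time = gap − (distance before + distance after)/transit speed, which is 8 − (12 + 15)/9 = 5 hours. An inbound disappearance, an outbound reappearance and time for a stop justify a split. She should tune the threshold against known trips at this port, then seek a receipt matching the vessel, date and fishing area, at a port the boat could have reached.

**3. When does one trip end and the next begin?**

Travel time to the dock sets both boundaries. Arrival is 20:00 plus 80 minutes, or 21:20. Departure is 04:00 minus 100 minutes, or 02:20. Splitting at midnight would count five dockside hours as sea time.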